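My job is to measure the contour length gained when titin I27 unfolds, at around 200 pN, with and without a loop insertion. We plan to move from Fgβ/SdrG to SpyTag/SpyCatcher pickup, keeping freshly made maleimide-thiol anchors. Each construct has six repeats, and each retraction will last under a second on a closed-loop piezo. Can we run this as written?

Drift is the obvious threat to a length measurement, but it should be negligible between peaks in such brief pulls. The more interesting change is that each tether will now be loaded only once. Any strength that its links used to acquire through repeated use will be missing. Maleimide adducts probably acquire it through force-promoted ring hydrolysis, which would explain why covalent pickup can detach at lower maximum forces than a strong reversible pair.

That may well happen to us. It would only affect my answer if tethers broke before the domains opened, and 200 pN is far below the strength of even a fresh adduct. The sawtooth will be complete before the anchors are at risk, and the height of the final peak doesn't enter the calculation.

I'll run the plan unchanged, fit the worm-like chain model to clean six-peak traces, and compare the increments.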